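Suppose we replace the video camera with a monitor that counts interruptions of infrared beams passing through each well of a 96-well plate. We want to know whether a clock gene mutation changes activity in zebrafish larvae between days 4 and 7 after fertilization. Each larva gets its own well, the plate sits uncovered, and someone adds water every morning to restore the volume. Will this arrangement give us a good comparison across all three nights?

Think about what the larva experiences, whichever instrument is watching. All day, water leaves its well and the salts stay behind. Then someone arrives with a pipette and dilutes them again. Larvae housed this way behave less robustly, and flag earlier, than larvae in plates sealed with adhesive film, and the salt swings seem responsible. Changing the detector does nothing to that housing.

You might worry about closing off the air. For zebrafish in these plates from day 4 through day 7, sealing causes no noticeable harm and gives usable sleep and activity recordings. Older fish, longer runs, smaller wells or a different film could change the oxygen balance and would need their own test. Whether our beam counts will actually improve is also something to find out before committing the project.

Here is how. First, on the evening of day 4, put one larva in each well in E3 medium. Whatman 7701-1651 plates are suitable, provided they fit the monitor. Load more animals than the analysis requires, because some wells will be lost.

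Second, apply optical adhesive film, such as Applied Biosystems 4311971, and check that the beams register properly through it. Leave the film on throughout, and add no water.

Third, inspect the wells for trapped air bubbles and exclude every well that has one. Do this by eye, since our instrument gives us no pictures to look back at.

Fourth, make the initial run a comparison. Seal only half of a clutch, keep the other half in open wells with daily refills, and record both simultaneously through day 7. Compare how many survive, how active they are on the final day, and how sharply day differs from night. Count the wells that bubbles cost you.

If the sealed half performs at least as well and that cost is bearable, we run the clock mutants and their controls under film. If it does not, we try another film or continue with refills.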